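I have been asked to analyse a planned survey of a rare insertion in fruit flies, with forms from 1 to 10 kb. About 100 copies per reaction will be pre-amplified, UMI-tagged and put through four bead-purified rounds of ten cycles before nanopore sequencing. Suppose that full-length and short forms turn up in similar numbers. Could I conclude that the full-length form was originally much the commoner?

To say so, I would have to work backwards through a long chain of multiplications with rates that nobody has measured. Any error in such rates grows at every link, and a chain broken by fresh starts needn't behave like a continuous one.

If I gave short forms 1.9 per cycle and long ones 1.5, I would correct by about 10,000-fold. That would probably invent a huge excess of full-length insertions. With only 100 starting copies, such a ratio isn't even possible.

Long products surviving is what this schedule gives with human proviruses: 0.7–10 kb persists, in amounts sufficient for a library, probably because each round has new reagents and fewer primer artifacts. I can only suspect the same in flies. I'll ask that we keep the four rounds, with 1.0× beads and a third of each eluate carried into fresh mix, and add a small limiting-dilution set as a check on deduplicated lengths. I'll apply no efficiency correction, and report that both forms are present, with their original proportions uncertain.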